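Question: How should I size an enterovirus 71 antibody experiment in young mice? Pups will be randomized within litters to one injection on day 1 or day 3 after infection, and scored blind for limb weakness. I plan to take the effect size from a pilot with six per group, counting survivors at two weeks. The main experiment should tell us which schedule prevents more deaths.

Best answer: Your calculation rests on a count made soon after a treatment that wears off. When the thing being treated can reproduce, a remnant may expand later, so such a count pools the rescued with those whose illness is running late.

Should enterovirus persist while the antibody falls, your pilot would overstate survival. It could also distort the gap between schedules, leaving you with the wrong sample size.

This happens in lyssavirus-infected mice, where one dose can give clear early scans and longer life without lasting control, even with a working immune system. Virus can climb again two to three weeks after dosing and kill more than two months after infection. Laboratories don't all agree, and pups become less susceptible to enterovirus 71 as they age, so treat it as a possibility to check.

Extend the pilot to three or four months, recording late weakness and testing survivors' muscle, cord and brain by quantitative RT-PCR. Keep the schedules apart: earlier dosing usually does better against this virus, though limited lyssavirus evidence points the other way. Six per group gives only a rough estimate, so calculate numbers across a range of plausible differences, using survival at the end of that longer watch.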